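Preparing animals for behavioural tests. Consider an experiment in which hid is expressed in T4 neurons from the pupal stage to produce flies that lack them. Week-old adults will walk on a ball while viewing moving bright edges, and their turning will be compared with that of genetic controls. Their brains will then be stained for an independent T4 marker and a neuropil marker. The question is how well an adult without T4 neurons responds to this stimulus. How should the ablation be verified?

Data of this kind arise when a genetic driver starts killing cells during development and the experimenter waits until adulthood to use the animals. The cells disappear over the intervening days, and the final stain records the state of the brain at testing.

That stain is the appropriate verification here. Image the T4 marker in ablated flies and controls of the same age, divide its mean intensity by the mean neuropil signal in a matched region and depth, and compare the groups. Inspect the neuropil layers as usual, since wider damage could also affect behaviour.

More would be needed if the question were whether some structure develops without T4. In pupae, roughly a quarter to half of the dendritic signal survives two days after the hid driver starts, so adult images exaggerate removal during growth. Developmental claims therefore require measurements at the relevant pupal stages.

This experiment requires absence only when the fly is on the ball, and the speed of earlier removal matters little. Confirm loss in the tested adults and proceed with the behavioural comparison.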